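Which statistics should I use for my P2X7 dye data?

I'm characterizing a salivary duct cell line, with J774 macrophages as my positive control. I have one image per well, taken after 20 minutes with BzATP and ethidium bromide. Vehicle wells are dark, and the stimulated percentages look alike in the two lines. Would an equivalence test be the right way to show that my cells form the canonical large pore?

Best answer: No test on those percentages can show that. Cells sometimes equal a control for ethidium, which is small, while excluding bigger dyes that the canonical pore would pass.

Rerun both lines with ethidium and TO-PRO-3 in neighboring wells, including vehicle and selective antagonist controls. Replace the single snapshot with frames every few seconds for 20 minutes or longer, and compare onset times, which endpoints hide. Look for antagonist-sensitive entry of both dyes before claiming the pore. If J774 admits both and yours admits just ethidium, you haven't detected a large pore under those conditions.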